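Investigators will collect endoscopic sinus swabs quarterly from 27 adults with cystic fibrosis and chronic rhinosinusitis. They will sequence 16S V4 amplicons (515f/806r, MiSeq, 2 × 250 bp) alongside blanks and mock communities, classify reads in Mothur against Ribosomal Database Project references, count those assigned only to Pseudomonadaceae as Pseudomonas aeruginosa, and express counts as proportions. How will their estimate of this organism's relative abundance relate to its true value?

The step that looks boldest is calling a family-level read a species, so I would size that up first. V4 is short, and the classifier can stop at Pseudomonadaceae for genuine P. aeruginosa reads. The rule recovers those, but also admits any relatives that stop there. To inflate the estimate substantially, those relatives would have to supply a sizeable fraction of the family's reads. In adults with cystic fibrosis and sinus disease, P. aeruginosa is overwhelmingly the likeliest pseudomonad and is often abundant, so that error should be small. A mock containing it will show where its reads land, including whether any assigned to Pseudomonas need counting too.

Going through the physical steps, swabs, water and extraction reagents can all contribute pseudomonad DNA as well as doing their jobs. This could create trace positives in sparse samples, but would hardly move the proportion in a colonised sinus, and the blanks are there to expose it. Endoscopic guidance limits dilution by nasal flora, and the paired reads overlap almost completely, leaving little room for sequencing error to change the family.

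Extraction and PCR also weight the denominator. Pseudomonas lyses more easily than staphylococci, and these primers recover Cutibacterium poorly, both of which can raise its share. Conversely, its four 16S copies against five or six in S. aureus lower its share slightly. These are ordinary amplicon biases, which the mocks partly measure. As a rough illustration, a net 1.5-fold bias would turn a true 50% into 60%, or 90% into 93%, without changing the broad picture.

I would expect the estimate to track the true relative abundance reasonably closely, with little inflation from the family-level assignment. You can read it as the approximate P. aeruginosa share of bacterial 16S copies, reserving doubt for trace detections near the levels in the blanks.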